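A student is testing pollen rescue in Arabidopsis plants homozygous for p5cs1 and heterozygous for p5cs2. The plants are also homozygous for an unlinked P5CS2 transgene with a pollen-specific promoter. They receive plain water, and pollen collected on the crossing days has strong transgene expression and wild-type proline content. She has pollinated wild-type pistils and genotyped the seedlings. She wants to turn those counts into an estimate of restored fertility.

The counts test rescue only if the transgene was working when the pollen formed. That becomes doubtful with 35S-driven P5CS, which can go quiet at flowering and may need mild salt to restore floral proline. Here the promoter is pollen-specific, and expression and proline were high at crossing. The ordinary calculation applies, with no change in watering.

Meiosis gives half the grains the mutant p5cs2 allele and half the functional allele. Every grain inherits p5cs1 and the transgene. Let w be the success of a p5cs2 grain in producing a seedling, relative to the other kind. The two classes then contribute offspring in the ratio w to 1, so the fraction carrying p5cs2 is T = w/(1 + w).

With k carriers among n seedlings, estimate T as k/n. Rearranging gives w = k/(n − k). Transmission near zero means little rescue, while 50% means the two classes perform equally. She should calculate a binomial confidence interval for T, convert its limits using w = T/(1 − T), and compare with crosses from untransformed mutants.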